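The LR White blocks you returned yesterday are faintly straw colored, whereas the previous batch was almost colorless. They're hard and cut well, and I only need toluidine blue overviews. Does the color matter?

No, a faint straw color doesn't matter for toluidine blue overviews. LR White commonly cures anywhere from nearly colorless to pale yellow, depending on small differences in curing temperature, curing time and the age or lot of the resin. Your blocks are hard and cut well, which is the useful test, and the tint won't be visible in a semithin section.

Go ahead and treat them like the last batch. Sections of 0.5 to 1 µm, dried thoroughly onto the slide and given your usual stain, should be fine. Rinse with water and air dry before mounting, since alcohol can soften LR White sections and draw out the dye.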